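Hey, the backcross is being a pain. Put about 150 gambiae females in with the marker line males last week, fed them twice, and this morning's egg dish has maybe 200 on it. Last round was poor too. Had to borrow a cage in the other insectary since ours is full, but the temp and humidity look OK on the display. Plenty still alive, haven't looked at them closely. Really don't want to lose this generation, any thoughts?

My first bet is poor mating, possibly from the lighting in the borrowed room. Gambiae mate around dusk, and a wrong timer or a light left on can disrupt that. Virgins will still feed but lay very little.

Today, check abdomens and dissect 10 to 15 females for sperm and ovary development. If most spermathecae are empty, add marker males aged 3 to 6 days, ideally two per female, and give them three nights with a proper dusk and real darkness before refeeding. Squeeze a small cage into your own insectary if you possibly can. If they still don't mate there, suspect the males.

If they're inseminated and full of eggs, the trouble is laying. Offer a dark dish with wet paper and shallow water for two dark nights, or confine females individually in tubes with damp paper.

If they're inseminated with no developed eggs, check the cage floor for strays, and cover it with matt paper if it's shiny. A clean floor points to poor feeding, so remove sugar for about eight hours, offer blood at 37 °C in the dark, and check that they engorge.

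Meanwhile, float those 200 eggs today and rear them uncrowded, since they may be enough to carry the cross. Keep the mothers on sugar, and set aside marker male pupae now for another round.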